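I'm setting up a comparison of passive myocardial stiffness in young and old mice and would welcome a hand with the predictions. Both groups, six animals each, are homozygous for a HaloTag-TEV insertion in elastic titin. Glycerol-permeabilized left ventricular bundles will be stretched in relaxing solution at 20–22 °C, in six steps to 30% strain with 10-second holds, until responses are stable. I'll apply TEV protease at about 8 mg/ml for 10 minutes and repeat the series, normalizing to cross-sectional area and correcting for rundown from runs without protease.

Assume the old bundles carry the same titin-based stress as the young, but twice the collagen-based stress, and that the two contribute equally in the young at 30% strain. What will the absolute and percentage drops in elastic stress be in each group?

Let titin and collagen each carry a stress S in young bundles at 30% strain, giving 2S in total. Old bundles carry S plus 2S, or 3S. Since both groups are homozygous, essentially every titin spring is cleavable, while collagen is not a TEV substrate.

If the experiment gave a wrong answer despite stable responses and a sound rundown correction, the likeliest unseen step would be incomplete cleavage in the bundle core, particularly in fibrotic old tissue. Protease-free runs cannot reveal this, and cutting only 80% in old bundles would reduce their drop from 33% to about 27%. However, 8 mg/ml is roughly 0.3 mM enzyme, a large excess over titin, and a protein this small should penetrate thin permeabilized bundles within minutes. A substantial shortfall is therefore unlikely, and a titin gel of the treated bundles would confirm this.

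Cutting titin might also alter how collagen is loaded. At the same imposed strain, though, the two act approximately in parallel, so this should be a secondary effect.

The predicted absolute drop is the same in both groups, S, which is half the initial young stress. That is about 50% in young bundles and 33% in old. For an illustrative S of 5 kPa, stress would fall from 10 to 5 kPa and from 15 to 10 kPa, respectively.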